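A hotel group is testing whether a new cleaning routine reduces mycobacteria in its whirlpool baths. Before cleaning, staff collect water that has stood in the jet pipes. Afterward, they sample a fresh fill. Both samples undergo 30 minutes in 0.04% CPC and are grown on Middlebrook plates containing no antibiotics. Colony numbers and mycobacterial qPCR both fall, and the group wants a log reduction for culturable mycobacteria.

The usual calculation is log₁₀(count before ÷ count after), but it assumes that mycobacteria make up the same share of both plates. CPC only thins out other microbes. Heavily colonized pipe water can yield over 90% unrelated colonies, while a clean fill yields mostly mycobacteria.

Recovered mycobacteria equal the count times their share, so taking logarithms gives:

Adjusted reduction = apparent reduction + log₁₀(share before ÷ share after).

If the share rises tenfold, a whole log of apparent benefit disappears. The falling qPCR signal cannot exclude this, because cleaning removes both kinds of organism. A large difference in heterotrophic plate counts is the more useful alert.

Obtain each share by picking at least 10% of that sample's colonies at random, taking more if mycobacteria are rare. Identify them by MALDI-TOF with bead beating and a mycobacterial library and control, sequence the unknowns, and divide confirmed mycobacteria by isolates analyzed. Tap-water proportions may not transfer to baths, so measure both shares.

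Report both reductions and the isolate numbers. If the starting plates were overgrown, masking makes even the adjusted reduction unreliable.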